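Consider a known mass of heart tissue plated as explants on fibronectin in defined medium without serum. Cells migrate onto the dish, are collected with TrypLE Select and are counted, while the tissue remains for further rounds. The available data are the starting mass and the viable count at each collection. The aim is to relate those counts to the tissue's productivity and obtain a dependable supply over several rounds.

A cell contributes to outgrowth only if it both leaves the tissue and holds on to the dish. As a rough model, write harvest k as N(k) = m × r(k) × a(k). Here m is tissue mass, r is the yield per milligram on a good surface, and a is the fraction of that yield the actual surface supports.

The first outgrowth meets fresh coating, so set a(1) = 1. It follows that N(2)/N(1) = [r(2)/r(1)] × a(2).

Reading a low ratio as exhaustion assumes that a(2) is still 1. Yet the intervening enzyme treatment probably removes fibronectin, and defined medium may supply no substitute. Thus a can plunge while r is unchanged. Washing removes enzyme but cannot raise a. Since each harvest repeats the exposure, each must end by restoring the surface, which leads to this cycle.

1. Withdraw the medium and rinse with saline lacking calcium and magnesium.
2. Detach the outgrowth in 1× TrypLE Select at 37°C, for no longer than about seven or eight minutes.
3. Dilute, collect and rinse, leaving the explants undisturbed.
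4. Restore adhesion by covering surface and tissue with 10 µg/mL fibronectin in saline for 30 minutes. Roughly 5 mL per 100 mm dish at 37°C is a sensible start.
5. Change to complete serum-free medium and resume incubation.
6. Repeat near confluence, usually after a week, or as soon as two to five days with uninterrupted 5% oxygen and 37°C.

Counts alone cannot separate r from a, but aggregates on otherwise empty plastic point toward a.

No general value of a is known. The evidence is slight, coating loss has not been measured directly, and conventional incubator cultures may escape the problem. Allocate weighed tissue from several donors to refeeding, recoating, or medium with 10 µg/mL fibronectin, and compare N/m and N(2)/N(1). Without recoating, budget only N(1).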